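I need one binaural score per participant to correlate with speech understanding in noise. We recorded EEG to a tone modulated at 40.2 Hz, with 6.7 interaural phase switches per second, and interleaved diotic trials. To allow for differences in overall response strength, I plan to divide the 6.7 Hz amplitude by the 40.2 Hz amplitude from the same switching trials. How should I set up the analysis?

Take your denominator from the diotic trials. During switching, the 40.2 Hz bin also receives the sixth harmonic of the response in your numerator. That peak tends to be modestly larger with switching, despite the suppression seen after single phase changes. Dividing by it could remove some of the binaural variation you want to relate to speech.

1. Form epochs from whole switching cycles, average the complex spectra within each condition, and then take amplitudes.
2. Calculate each score as the dichotic 6.7 Hz amplitude divided by the diotic 40.2 Hz amplitude.
3. Compare dichotic peaks at 33.5 and 46.9 Hz with the difference between conditions at 40.2 Hz. Similar sizes support harmonic inflation, although this mechanism remains unconfirmed. Do not subtract them as a correction, because the contribution depends on phase.
4. Base exclusions on nonharmonic noise and rejected epochs, then run your correlation.

For another cohort, choose 80.4 Hz modulation with the same switch rate. The harmonics have mostly faded there, so envelope amplitudes offer a more dependable quality check across conditions.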